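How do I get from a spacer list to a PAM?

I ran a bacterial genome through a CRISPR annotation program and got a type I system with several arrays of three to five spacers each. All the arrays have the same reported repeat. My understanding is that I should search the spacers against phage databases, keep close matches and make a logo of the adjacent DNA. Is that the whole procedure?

One step comes first: see whether your spacers all begin or end alike. Programs can report too short a repeat when intact copies are scarce, and the remainder lands in the spacers. Every array can share the error, so their agreement proves little. Eight misplaced bases mean roughly six mismatches to a real target and, at the 5′ end, a logo that skips the PAM. How often this happens is unknown, but checking is quick.

1. Orient the arrays using transcript data or a well-studied related repeat.
2. Align unique spacers at each end in turn, and calculate the top base's frequency at each position.
3. If several terminal positions in a row approach 100%, transfer them to the adjacent repeat, up to where the frequency drops. A single position does not count. Verify that the internal repeats still match.
4. Search, discard hits in arrays, and extend alignments to full spacer length before filtering.
5. Remove duplicates and plot ten flanking bases per side from the spacer-matching strand.

Expect a motif touching the 5′ end, backed by multiple spacers. It remains a prediction until tested for interference.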